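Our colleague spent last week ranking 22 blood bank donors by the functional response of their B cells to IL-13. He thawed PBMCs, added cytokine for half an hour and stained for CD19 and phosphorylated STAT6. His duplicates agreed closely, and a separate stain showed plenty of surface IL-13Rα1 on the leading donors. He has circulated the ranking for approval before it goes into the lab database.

The work measures proximal signaling well, but it should not be filed as a functional ranking. Some donors make more of a short-tailed IL-13Rα1 isoform, which permits STAT6 phosphorylation while holding back later gene induction. Those donors could lead this table and still respond poorly. Close duplicates cannot exclude that, and the surface stain counts short and full-length receptors alike.

He should isolate B cells by negative selection and divide each preparation between plain medium and IL-13, starting at 20 ng/mL. A day later, he should gate live CD19-positive cells and subtract the untreated CD23-positive percentage from the treated one. That difference belongs in the ranking column, with pSTAT6 beside it as supporting information. The control must spend the same time in the incubator, because starting CD23 is variable and fades quickly.

Before filing, he should repeat the top and bottom donors from another vial. The isoform explanation rests on few donors, so he should investigate any disagreement between the readouts by isoform-specific RT-qPCR, using RNA taken at the CD23 harvest.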